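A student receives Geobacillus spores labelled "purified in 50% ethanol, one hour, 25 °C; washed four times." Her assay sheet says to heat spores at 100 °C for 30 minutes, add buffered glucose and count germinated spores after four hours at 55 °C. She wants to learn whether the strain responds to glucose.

1. What should she change?

She should skip the 100 °C step, because the ethanol has already activated her spores. Heat is the alternative for stocks washed only in water.

2. What would following the sheet do?

Ethanol followed by that heating can cut germination to 5% or less despite the washes, making a responsive strain appear negative.

3. How can she check this, given that few strains have been tested?

She can split fresh water-washed spores into untreated, ethanol-only, heat-only and ethanol-then-heat portions, assay each with and without glucose, and judge the strain by the single treatments.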